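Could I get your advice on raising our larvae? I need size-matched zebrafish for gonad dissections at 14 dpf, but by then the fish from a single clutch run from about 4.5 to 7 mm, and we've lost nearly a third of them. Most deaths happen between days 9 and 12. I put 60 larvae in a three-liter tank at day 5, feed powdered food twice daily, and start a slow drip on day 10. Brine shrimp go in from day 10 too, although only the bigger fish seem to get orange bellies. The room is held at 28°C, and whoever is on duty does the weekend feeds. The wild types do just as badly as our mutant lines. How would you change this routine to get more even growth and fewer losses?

I'd change the first food, because this looks like starvation. Larvae that feed poorly after the yolk runs out typically die around days 9 to 12, and only your bigger fish can manage brine shrimp, which widens the gap.

- From day 5, feed live rotifers in about a liter of static water at 2 to 5 ppt salinity, where they stay alive. Top up daily so that some are always visible.
- Reduce to about 30 larvae per tank, stocking only those with inflated swim bladders.
- Add freshly hatched brine shrimp from day 9 or 10, but continue rotifers through day 14. Once the drip starts, pause it for an hour or two at feeds.
- Give weekend staff measured portions and a sign-off sheet, since one missed day matters at this age.

If you can't get rotifers, use paramecia, or give powder under 100 µm in three or four small meals and remove debris daily.

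Check guts an hour after feeding on day 7, when nearly all should be full. If well-fed larvae still die, test ammonia and exchange a third of the water daily. Confirm that the water itself is 28°C, as it often runs cooler than the room.

Some spread will remain, so raise twice the number you need and select a narrow standard-length window, which predicts gonad stage better than age does.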